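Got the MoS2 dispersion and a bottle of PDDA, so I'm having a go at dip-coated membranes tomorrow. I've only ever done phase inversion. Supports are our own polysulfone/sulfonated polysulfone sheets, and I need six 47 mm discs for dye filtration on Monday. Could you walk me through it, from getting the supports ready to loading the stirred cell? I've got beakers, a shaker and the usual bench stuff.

Build them layer by layer, alternating positive PDDA with negative MoS2 on your negatively charged supports, then dry them briefly so the coating stays on. I'm assuming an aqueous dispersion, so check that first, as solvents like NMP attack polysulfone.

Tonight, cut nine discs, giving you two spares and an uncoated control, and soak them in DI water. If they've dried, wet them first in 25% ethanol for 15 minutes. Keep them wet until coating is finished.

Tomorrow, prepare about 200 mL each of 2 g/L PDDA (allowing for the bottle's concentration) in 0.1 M NaCl and 0.2 g/L MoS2 in DI water. Sonicate the MoS2 briefly if you can, and keep salt out or it will clump.

With the discs skin side up, separated and shaking gently, give them 15 minutes in PDDA, three one-minute DI rinses, 15 minutes in MoS2 and three more rinses. Four bilayers takes about three hours, and the discs should darken evenly. Replace the MoS2 if flocs appear. Test a spare that day and add two bilayers if rejection is poor.

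After the final rinse, dry the discs, control included, at 60 °C for 10 minutes, since a never-dried coating can peel off these supports in water. Expect to lose some flux, and don't dry them completely or the support pores will collapse. Try the spare first, soaking it and checking for floating brown film before you test it.

Then store them in DI water in the fridge, away from light. On Monday, mount each coating side up, tighten without dragging the O-ring, and check the stirrer clears it. Compact with water at 3 bar until flux steadies, then filter 20 to 50 mg/L dye at 2 bar and 300 rpm. Sample once permeate concentration levels off, since early adsorption inflates rejection.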